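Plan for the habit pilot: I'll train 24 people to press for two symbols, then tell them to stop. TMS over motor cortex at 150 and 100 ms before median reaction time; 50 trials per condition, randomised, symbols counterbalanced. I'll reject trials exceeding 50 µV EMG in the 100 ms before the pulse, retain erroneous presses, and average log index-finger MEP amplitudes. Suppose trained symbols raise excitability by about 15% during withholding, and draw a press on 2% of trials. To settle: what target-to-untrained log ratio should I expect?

A difference between mean log amplitudes is the log of the ratio of geometric means. If the 15% rise describes a proportional increase in MEP amplitude, the starting expectation is ln(1.15), or about 0.14. The question is whether the trial handling moves that value appreciably.

The retained erroneous presses could inflate it, because MEPs grow as a movement approaches, and a pulse can catch that growth before any EMG appears. However, 2% amounts to about one trial in 50. If those MEPs were tripled, and untrained symbols drew no presses, they would add 0.02 × ln(3), or about 0.02, to the log ratio. Even a fivefold enlargement would add only about 0.03. To produce the whole 0.14 alone, they would have to be roughly a thousand times larger than normal, which is physiologically implausible. Log averaging limits their leverage, and the EMG criterion removes any in which the muscle burst has already begun.

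Slight tensing below the rejection threshold could also enlarge MEPs to trained symbols. Randomisation prevents people from preparing selectively before the symbol appears, so any systematic difference would have to follow recognition of the symbol. It would then be a small overt expression of the learned response tendency under study. Comparing pre-pulse EMG between conditions in the retained trials would show whether the muscle was equally quiet, but there is no particular reason to expect a large contribution.

The expected target-to-untrained log ratio is therefore about +0.14 in natural logs, or +0.06 in base ten, at whichever pulse times the 15% rise holds. Erroneous presses might add roughly 0.01 to 0.03 in natural logs, so retaining them is reasonable and leaves the interpretation unchanged.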